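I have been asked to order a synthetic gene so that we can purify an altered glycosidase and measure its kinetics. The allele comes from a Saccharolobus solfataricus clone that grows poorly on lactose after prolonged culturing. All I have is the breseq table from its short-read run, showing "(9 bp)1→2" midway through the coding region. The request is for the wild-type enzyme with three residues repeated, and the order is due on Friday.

Before I order, I need to know that this protein exists. This organism is full of active insertion sequences, and nine bases is a plausible target duplication. Since breseq can print that duplication without mentioning the element, my working assumption is a gene interrupted by roughly a kilobase. We could end up characterising an enzyme the clone never made.

The table cannot prove either structure. I'll examine clipped reads for element ends and run flanking PCR beside the ancestor, extending long enough for several kilobases. I'll order the three-residue variant only if the copies prove adjacent.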